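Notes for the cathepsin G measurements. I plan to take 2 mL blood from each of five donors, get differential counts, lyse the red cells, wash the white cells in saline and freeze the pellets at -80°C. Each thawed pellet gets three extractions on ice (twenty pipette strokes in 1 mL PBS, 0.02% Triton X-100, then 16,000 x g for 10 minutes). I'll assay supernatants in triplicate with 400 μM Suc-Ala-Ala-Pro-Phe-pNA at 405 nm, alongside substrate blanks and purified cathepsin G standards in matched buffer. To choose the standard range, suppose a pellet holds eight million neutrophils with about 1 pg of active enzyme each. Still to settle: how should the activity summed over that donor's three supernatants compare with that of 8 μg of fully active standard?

The extraction buffer has only physiological salt, and cathepsin G is extremely basic. It is packed in azurophil granules against sulfated proteoglycan, and once released it sticks to DNA and membranes. Getting it into solution normally takes something like 1 M NaCl, whereas PBS supplies about 0.15 M. Freezing and thawing will break membranes, but neither that nor 0.02% Triton, which is barely above its critical micelle concentration, will undo the electrostatic binding. Most of the enzyme should therefore spin down with the debris.

Three rounds are unlikely to rescue this, because each repeats the same conditions that favour binding. For illustration, releasing 5% per round would recover only about 14% in total. The matched standards correct for buffer effects on catalysis, but they never meet the debris and cannot reveal the loss.

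The pellet nominally holds 8 μg, but the summed activity should fall well below that of 8 μg of standard, probably to a small fraction of it. I can't predict the exact fraction, and it may vary with pellet size, so donor comparisons would also be unreliable.

I will change the extraction to buffer containing 1 M NaCl and about 0.1–0.2% Triton, shearing any viscous DNA before spinning. Before using the donor samples, I will split a trial pellet between the two buffers and re-extract the PBS debris in high salt. Substantial activity in that last extract would confirm that enzyme was left behind. Salt affects the assay rate, so samples, blanks and standards all need the same final salt and detergent concentrations.

With efficient extraction, the first 1 mL supernatant could approach 8 μg/mL. Standards of roughly 0.25–10 μg/mL, diluted into the assay like the samples, plus a zero, should cover it. I will set the final range from the high-salt trial.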